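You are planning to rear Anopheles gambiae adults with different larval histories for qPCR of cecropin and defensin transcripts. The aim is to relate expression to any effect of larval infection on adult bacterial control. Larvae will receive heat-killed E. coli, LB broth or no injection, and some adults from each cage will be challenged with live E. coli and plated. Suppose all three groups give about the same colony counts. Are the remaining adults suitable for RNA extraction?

**Diagnosis.** These cages lack the larval history you want to study. In this mosquito, heat-killed E. coli given to larvae barely changes adult loads after challenge, much like a sterile wound. Live E. coli reduces them by around 60–80%. Transcripts from the present groups would tell you about heated cells and injury, leaving the infection question unanswered.

**Remedy.** Start a fresh cohort and add a live treatment. Deliver 69 nL of laboratory E. coli in LB, about 34,000 colony-forming units, into the mesothorax of early fourth instars. Retain the broth and untreated groups. When adults are five days old, inject a subset in the thorax with live E. coli and plate them 24 hours later, comparing treatments separately for each sex. Take cage mates for qPCR.

**Interpretation.** Larval bacteria can remain in the adult, so neither higher expression nor lower loads alone would demonstrate memory. The term "priming" requires evidence that immunity returned to rest before challenge.

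Spend your qPCR reagents on the new cohort, with the live group as the principal sample and heated cells included only for comparison.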